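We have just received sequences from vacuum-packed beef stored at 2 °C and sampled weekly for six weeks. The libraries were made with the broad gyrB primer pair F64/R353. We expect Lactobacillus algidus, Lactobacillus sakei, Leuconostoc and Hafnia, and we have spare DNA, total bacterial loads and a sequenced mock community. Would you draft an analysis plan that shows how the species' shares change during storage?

The decision that matters most is to retain parE, a paralogue that these primers also amplify. It accounts for around four fifths of L. algidus reads and most Leuconostoc reads, but under a third for L. sakei and none for Hafnia. A conventional gyrB-only table would lose about fivefold on L. algidus and could hide a takeover by that species.

1. Build a labelled, amplicon-length reference of both genes from multiple genomes per species.
2. Match variants against the whole reference, with thresholds based on its within-species and between-species distances.
3. In every sample, total each species' gyrB and parE reads and divide by all reads from the two genes. Apply no copy-number halving.
4. Track parE / (gyrB + parE) for each species. It should stay fairly steady across weeks, so examine big jumps for low counts or misassignment.
5. Because this approach has had little benchmarking, check your mock. On a subset, also plot proportion × total load against species-specific qPCR on log scales, and inspect each species' residuals.

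Present the trends as semiquantitative.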